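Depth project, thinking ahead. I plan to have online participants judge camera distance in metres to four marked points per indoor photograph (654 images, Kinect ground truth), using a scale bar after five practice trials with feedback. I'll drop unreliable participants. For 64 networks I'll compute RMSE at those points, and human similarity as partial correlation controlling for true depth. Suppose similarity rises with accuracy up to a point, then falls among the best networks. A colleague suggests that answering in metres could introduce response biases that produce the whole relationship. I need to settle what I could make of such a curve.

If I imagine this curve misleading me despite practice trials and reliable participants, the culprit would be an error that everyone shares, because screening for reliability would preserve it. Answering in metres is a candidate, since people may round, misjudge the scale or compress far distances.

How much of that survives my analysis? A common offset or multiplier has no effect on a partial correlation, and rounding mostly adds noise. Nonlinear compression does survive linear adjustment for true depth, and could match networks that also compress. But the human responses are the same for all 64 networks, so a reporting bias cannot create a peak by itself. It would have to resemble the errors of middling networks specifically, and outweigh the errors tied to particular scenes and points. Over indoor distances, with feedback and a scale bar, I expect modest curvature, enough to shift the correlations but probably not to create the whole pattern. I can check by controlling for a flexible function of true depth, and by removing each image's scale and offset to see whether similarity in relative depth persists.

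I also wonder whether the fall is inevitable, since a perfect network has no errors to share. Yet correlation ignores the size of residuals, so a network with small, human-shaped errors would still score highly. Sensor error would have to dominate those residuals to take over, and Kinect errors of roughly centimetres at valid points are well below typical network errors of tens of centimetres.

I would therefore take the curve as a real description of these networks on these images: up to a point, greater accuracy goes with more human-like errors, while the best networks make less human-like ones. My colleague's explanation is unlikely to account for all of it. The curve would not show that accuracy necessarily costs human-likeness, or that the peak networks use human mechanisms.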